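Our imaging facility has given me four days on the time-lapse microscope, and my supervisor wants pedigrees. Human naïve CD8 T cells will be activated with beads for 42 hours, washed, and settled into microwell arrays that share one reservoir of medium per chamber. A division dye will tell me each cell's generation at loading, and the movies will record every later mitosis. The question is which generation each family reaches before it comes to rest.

A family that dies early never shows me its stopping point, and simply blocking the cells' own IL-2 would cost me many families. The reservoir therefore needs IL-2 at 31.6 U/mL alongside the blockers, MQ1-17H12 anti-IL-2 at 5 µg/mL and basiliximab at 1 µg/mL. With CD25 covered, this dose supports survival without buying extra divisions, despite being roughly triple the neutralizing capacity. The recipe comes from one laboratory, so I'll also film a chamber with only antibodies. Supplemented families should last longer but stop at similar generations. If they go further, I'll cut the dose.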